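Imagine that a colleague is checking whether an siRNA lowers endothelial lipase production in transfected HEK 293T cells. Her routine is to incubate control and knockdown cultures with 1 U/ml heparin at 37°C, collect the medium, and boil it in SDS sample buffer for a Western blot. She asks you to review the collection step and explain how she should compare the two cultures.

Her routine is suitable. Heparin releases the lipase from cell surfaces, which is all she needs it to do.

There would be more to consider if this medium were headed for an activity assay. At that dose and temperature, heparin can hasten the loss of soluble endothelial lipase activity and block inhibition by ANGPTL3, so comparison with untreated enzyme could mislead. Her samples, however, are boiled in SDS and detected with an antibody. The blot does not require working enzyme.

She should give both cultures the same volume of heparin-containing medium for the same period, collect it, and spin out cell debris. She should then denature the samples, load equal volumes, and image the bands below saturation. Dividing each band's signal by the total cell protein in its culture allows for differences in cell number. The knockdown value divided by the control value gives the fraction of released lipase remaining.

She can keep her heparin step and run the blot as planned.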